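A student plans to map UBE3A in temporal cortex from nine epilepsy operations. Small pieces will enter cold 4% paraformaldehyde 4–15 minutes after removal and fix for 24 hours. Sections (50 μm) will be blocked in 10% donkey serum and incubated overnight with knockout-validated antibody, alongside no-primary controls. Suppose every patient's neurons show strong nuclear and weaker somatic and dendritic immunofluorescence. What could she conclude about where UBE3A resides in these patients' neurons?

If this map proved wrong despite clean controls, the fault would probably lie before staining. Knockout validation supports the antibody's specificity, and no-primary sections reveal secondary binding and lipofuscin autofluorescence. Neither shows whether UBE3A moved between loss of blood supply and fixation.

For that to create the pattern, a mainly cytoplasmic protein of about 100 kDa would have to accumulate in nuclei, or be largely lost from the cytoplasm, during a delay of minutes plus the time needed for fixative to penetrate. Energy depletion and cooling slow active nuclear import, and such extensive degradation is unlikely in small, promptly fixed pieces. The same pattern in nine patients, across delays of 4–15 minutes, further weakens this explanation. Comparing the rapidly fixed edges with the centres would provide a simple check.

The controls would also miss uneven epitope access after cross-linking or incomplete antibody penetration through 50 μm sections. These could alter intensity ratios, but poor penetration mainly dims the middle of a section. It would hardly make nuclei consistently brighter than the adjacent cytoplasm at the same depth.

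She can reasonably conclude that UBE3A is concentrated in the nuclei of these patients' sampled temporal cortical neurons, with lower concentrations in the somatic cytoplasm and dendrites. Brightness reflects local concentration, so the weaker signal spread through a large cytoplasmic volume may still represent a substantial share of the total protein.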